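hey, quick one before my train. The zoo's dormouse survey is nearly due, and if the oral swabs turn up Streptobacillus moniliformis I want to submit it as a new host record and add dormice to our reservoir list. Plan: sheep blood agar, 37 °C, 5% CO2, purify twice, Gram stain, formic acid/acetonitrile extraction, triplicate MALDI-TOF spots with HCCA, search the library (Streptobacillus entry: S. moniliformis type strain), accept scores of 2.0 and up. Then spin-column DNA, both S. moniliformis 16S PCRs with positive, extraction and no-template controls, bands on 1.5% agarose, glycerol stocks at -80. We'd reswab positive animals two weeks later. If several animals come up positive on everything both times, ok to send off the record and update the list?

Start with the bacterium leaving a dormouse's mouth. It is fastidious, so it may die on a drying swab or be overgrown on blood agar. That could cost us positives, but would not create them. Contamination is also an unlikely explanation for purified isolates from several animals with clean controls, and recovery two weeks later argues against a passing visitor.

But which organism have we grown? It has been living in a different rodent family from the rats that usually carry S. moniliformis, and Streptobacillus includes close relatives associated with various hosts, such as S. notomytis, S. ratti and S. felis. Dormice could plausibly carry one of these or an undescribed species. Any of them could grow under our conditions and look the same on a Gram stain.

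On the MALDI target, that relative would present many of the same ribosomal protein peaks. Our library offers only one Streptobacillus name, so there is no competing entry to give a better match. A relative might score below 2.0, but we cannot count on that. In the PCR tube, the primers meet only short stretches of a gene that is very similar across the genus, so both assays could give bands of the expected size. The controls show that the reactions worked cleanly, without showing that they exclude relatives. Reswabbing would then recover the same resident and repeat the same mistake. Everything could agree twice while the species name was wrong, although findings on whether relatives pass such tests vary from lab to lab.

I am confident that misidentification is a real risk, although the isolates could still prove to be S. moniliformis, so I would not submit or update the list on those results alone. Run the survey with one addition: sequence the genome of an isolate from each positive animal, using the DNA you already plan to extract, and compare it with the Streptobacillus type strains. If average nucleotide identity to S. moniliformis exceeds roughly 95 to 96 percent, send the record and list dormice as carriers and a potential reservoir. Until then, we call it Streptobacillus species.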